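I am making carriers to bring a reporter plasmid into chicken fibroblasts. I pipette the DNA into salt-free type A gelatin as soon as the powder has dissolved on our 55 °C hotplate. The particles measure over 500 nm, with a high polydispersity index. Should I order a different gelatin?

Rejecting this gelatin now would blame the material for a likely effect of mixing temperature. Complexes formed at 55 °C tend to be at least twice as large, and far more varied, than those formed cooler. Dissolve the powder hot, equilibrate gelatin and plasmid separately at 37 °C, then combine equal volumes and vortex hard for a minute. Gelatins differ, so confirm the improvement by remeasuring at the same ratio. Save further heating for stabilizing the finished particles, using four cycles of 55 °C for 30 minutes and 0 °C for 5 minutes.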